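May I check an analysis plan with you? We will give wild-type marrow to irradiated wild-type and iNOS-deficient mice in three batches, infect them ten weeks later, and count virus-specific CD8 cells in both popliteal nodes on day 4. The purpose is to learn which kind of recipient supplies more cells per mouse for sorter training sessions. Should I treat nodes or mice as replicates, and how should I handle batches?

Your hosts carry an alteration that may disable several processes feeding one count. That misleads people when they assign the whole difference to just one process. With these chimeras, irradiation plus iNOS deficiency can prevent inflamed nodes from trapping lymphocytes, and the shortfall is easily misread as weak proliferation.

However, you are choosing a source of cells. A cell that never entered the node is as unavailable to your sorter as one that was never produced. Trapping may well fail, but that would be a real part of the yield you want to compare.

Keep your two groups. Sum both nodes to give one value per mouse, put both genotypes in every batch, and model log counts with genotype and batch as factors. Report the geometric mean ratio with its confidence interval, and choose the recipient that yields more.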